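Timetables inherited from fast systems make slow systems look incapable. Many blood-brain barrier models made from human stem cells tighten in two days, whereas mouse versions, for reasons unknown, take about a week. Testing both on day two would condemn sound mouse cultures. Any assay that borrows its endpoint runs this risk.

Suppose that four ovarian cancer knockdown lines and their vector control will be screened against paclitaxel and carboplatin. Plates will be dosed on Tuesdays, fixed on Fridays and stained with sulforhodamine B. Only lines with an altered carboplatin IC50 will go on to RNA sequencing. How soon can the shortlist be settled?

Here one interval serves two agents of different speed, and candidates will be discarded on a response that may be incomplete. Friday is the day-two test, and carboplatin the mouse culture. Its victims probably arrest and remain stainable well before they die, so a resistant line could resemble the control and be dropped.

Carboplatin curves that agree at 72 hours can separate widely by 120. Neither consistent wells nor a paclitaxel shift shows that Friday is late enough. Dose a duplicate set each Tuesday for fixing on Sunday, including lower concentrations and seeding about 2,500 to 5,000 cells per well to sustain growth. Settle the shortlist after three independent weekly runs, using the IC50 ratios from both durations.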